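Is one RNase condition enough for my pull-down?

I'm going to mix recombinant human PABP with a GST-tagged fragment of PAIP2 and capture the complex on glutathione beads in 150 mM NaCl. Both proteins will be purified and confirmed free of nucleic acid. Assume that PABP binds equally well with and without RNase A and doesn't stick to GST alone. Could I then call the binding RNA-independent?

Yes, you could. The time to distrust an unchanged band is when an mRNA-associated protein comes out of a lysate with cellular RNA around it. Overexpressed CERKL, for instance, retains several partners after RNase treatment in ordinary buffer, and their dependence on RNA shows up on digestion in high salt. Other baits in lysates might share that behaviour, which is why one would compare digested and undigested samples at 150, 450 and 600 mM NaCl there.

Your mixture will contain two purified proteins, both confirmed free of nucleic acid. There is no RNA to link them, so an unchanged band after RNase is just what you should expect. Raising the salt would tell you how well the protein interface tolerates ionic strength, which is a separate question.

Use clean buffers, keep the inputs equal, and compare PABP per unit of captured PAIP2 alongside your GST control. State in the methods how you checked for nucleic acid. Go ahead at 150 mM and, given the result you describe, report direct, RNA-independent binding.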